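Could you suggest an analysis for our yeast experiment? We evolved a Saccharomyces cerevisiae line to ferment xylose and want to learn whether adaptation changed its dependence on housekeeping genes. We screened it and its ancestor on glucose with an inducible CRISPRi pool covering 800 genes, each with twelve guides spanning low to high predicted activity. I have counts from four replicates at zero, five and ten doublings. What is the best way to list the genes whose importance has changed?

Once a knockdown has stopped growth, stronger repression cannot lower fitness much further. For your most dose-sensitive genes, most guides will therefore look alike in both lines, and any extra sensitivity will appear only with the weakest ones. The usual area between curves dilutes that signal, so you need to test the weak end separately.

1. Convert the ten-doubling counts to log2 fold changes from the start, relative to non-targeting guides. Put predicted activity s on a scale of 0 to 1.

2. For each gene and line, estimate the plateau B, steepness H and midpoint M in f(s) = B/(1 + exp(−H(s − M))). Let M go negative and do not anchor the curve at the origin. Keep genes that are deeply depleted throughout.

3. Average f_evolved(s) − f_ancestor(s) over the range to get the area score.

4. Calculate f_evolved(0) − f_ancestor(0) for all 800 genes. If a gene lacks guides near zero, evaluate it at the lowest activity present in both lines. For either score, a negative value means the evolved line suffers more.

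5. Derive 95% intervals from posterior draws or a paired bootstrap that reflects variation among your four replicates. Any false discovery adjustment should cover all 1,600 tests.

6. List every gene for which either interval excludes zero, with its direction and the score that found it. This step matters most, because demanding a good area score too would discard the genes you just recovered.

7. Plot evolved against ancestral values for each measure. If the whole cloud leaves the diagonal, assess genes against that trend, but keep the uncorrected results because the shift could be biological.

8. Look for several concordant weak guides with measurable counts behind each weak-end hit. One mispredicted guide can distort an intercept. Where even these guides bottom out in both lines, try the five-doubling samples or report the gene as unresolved.

This approach has had little individual validation, so rebuild your key hits with weak, strong and non-targeting guides. Expect the lines to differ with the weak guide and both to struggle with the strong one.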